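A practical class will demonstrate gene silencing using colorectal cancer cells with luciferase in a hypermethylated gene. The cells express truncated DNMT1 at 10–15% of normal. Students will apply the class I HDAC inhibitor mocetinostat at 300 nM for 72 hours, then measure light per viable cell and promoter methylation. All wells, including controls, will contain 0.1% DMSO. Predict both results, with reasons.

Model answer: Solvent effects are an obvious concern, but DMSO is matched across wells.

More important is that the cells contain a structurally altered protein. Because functions share structure, an alteration aimed at one may remove another. A domain swap intended to stop cleavage of the fly receptor Robo3, for instance, costs it a partner that boosts its surface levels.

DNMT1's additional function is recruiting repressors, including HDAC1/2, and this is probably impaired here. Assuming that methylation alone holds the gene off would badly underestimate induction.

I predict roughly tenfold or greater induction over vehicle, with unchanged methylation, because this hypomorph retains methylation without retaining full silencing. The exact size depends on the locus. The class should also treat parental cells, expecting a much smaller rise, normalise within each line, and interpret extra light from a still-methylated promoter as likely chromatin-mediated derepression.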